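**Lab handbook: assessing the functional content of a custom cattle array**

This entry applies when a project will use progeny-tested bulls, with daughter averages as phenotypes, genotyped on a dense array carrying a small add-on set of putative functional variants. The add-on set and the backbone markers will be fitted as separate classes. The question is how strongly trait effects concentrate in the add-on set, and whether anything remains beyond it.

The customary approach is to run BayesRC and quote each class's share of non-zero effects. This can understate the concentration, because the model can assign effects to a large class with no causal variants in it. In simulated cattle traits, such leakage ranges from hundreds to thousands of mostly tiny effects, so no fixed deduction will correct it. Steps 2 to 4 matter most.

1. **Summarise the real fit.** Tabulate mean counts by class and mixture component, and divide each class's non-zero count by its number of SNPs. Rates allow for the unequal class sizes. Take no comfort from a sensible total, which can accompany a badly wrong split.

2. **Simulate several traits with all causal variants in the add-on set.** Use the same bulls and genotypes, so that sample size, relationships and linkage disequilibrium carry over. Any backbone effect fitted to these traits is then known to be leakage.

3. **Match the phenotype.** Add noise to give the heritability of the daughter averages, since those are the records being analysed. Cover plausible numbers and sizes of effects, because leakage differs greatly among traits.

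4. **Refit without changing anything.** Keep the classes, priors, chain length and burn-in, so that simulated and real backbone counts are comparable.

5. **Move causal variants into the backbone in stages.** You might use 10%, 25% and 50%. Record every scenario that reproduces the real counts, as several may do so.

6. **Write the conclusion from the comparison.** If the matched simulations recover their true counts, read the real ones as roughly correct. If the real backbone count far exceeds those from step 4, report the excess as possible signal beyond the add-on set. If it resembles them, state that it shows neither that the set misses signal nor that it captures everything.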